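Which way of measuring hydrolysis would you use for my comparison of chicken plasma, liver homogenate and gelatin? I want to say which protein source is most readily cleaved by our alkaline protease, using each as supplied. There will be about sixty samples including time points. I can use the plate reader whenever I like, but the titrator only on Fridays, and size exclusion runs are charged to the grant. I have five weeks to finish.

I'd use OPA on the plate reader, since sixty samples in triplicate fit on about three plates. Read at 340 nm after a consistent two minutes, against serine standards.

Digest at equal protein concentration, enzyme dose, pH and temperature, with three independent digests per source. Stop aliquots in hot 1% SDS (90 °C, ten minutes) and spin before assaying. Subtract time-zero values and run enzyme-free controls, because liver digests itself.

Rank by amino groups released per gram of protein, comparing initial rate and final extent. Converting to DH requires a separate peptide bond content for each source. Plasma may lag because of its protease inhibitors, and possibly its salts or other small solutes, which is a fair result for material as supplied. To say anything about the proteins themselves, you would also need to digest dialysed portions, remeasuring protein first.

Use one Friday's pH-stat runs to check a close ranking, and skip size exclusion unless peptide sizes matter.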